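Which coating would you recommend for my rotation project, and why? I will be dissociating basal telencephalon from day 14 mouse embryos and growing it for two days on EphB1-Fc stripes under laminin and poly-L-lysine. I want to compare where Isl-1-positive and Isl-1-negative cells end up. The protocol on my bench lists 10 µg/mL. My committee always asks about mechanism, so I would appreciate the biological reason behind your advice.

These two populations show their preferences at different coating strengths. At 10 µg/mL with 30 µg/mL clustering antibody, Isl-1-negative presumptive interneurons avoid the stripes, while Isl-1-positive striatal neurons spread evenly. At 50 µg/mL with 80 µg/mL antibody, most striatal neurons lie on the stripes and the interneurons still avoid them. Your protocol alone would miss the striatal preference.

The reason is only partly known. Striatal neurons do detect the lower coating, because their phosphorylated Src is lower on stripes than off them. Their accumulation on the higher one requires low Src-family activity, since a Src activator abolishes it. Possibly only the higher coating lowers that activity enough to halt them, but this is unproven. Soluble EphB1-Fc shortens their migration from explants, yet selective adhesion could still explain the gathering. Nor is it known how much the extra ligand and extra antibody each contribute.

So run both mixes together, each with an Fc-only control matched in molarity and antibody. Score the populations separately and correct for stripe area. If striatal preference appears only on the higher mix and controls stay even, use that mix.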